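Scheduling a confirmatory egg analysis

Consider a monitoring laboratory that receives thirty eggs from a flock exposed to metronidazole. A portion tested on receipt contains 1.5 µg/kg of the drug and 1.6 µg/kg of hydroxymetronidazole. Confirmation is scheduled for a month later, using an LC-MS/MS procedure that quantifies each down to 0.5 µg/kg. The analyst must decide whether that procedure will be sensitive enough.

Freeze single-use portions of homogenate at −20 °C immediately. Both residues then survive the month, and the procedure suffices. Refrigeration seems adequate but allows most of each to disappear. If 4 °C is unavoidable, multiply the drug concentration by 0.40 and the metabolite by 0.25, predicting 0.6 and 0.4 µg/kg. These levels require a more sensitive preparation, with validated calibration from below 0.4 to above 1.6 µg/kg. Because the multipliers are tentative, check a stored portion early against the initial result, and never use them to adjust reported values.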